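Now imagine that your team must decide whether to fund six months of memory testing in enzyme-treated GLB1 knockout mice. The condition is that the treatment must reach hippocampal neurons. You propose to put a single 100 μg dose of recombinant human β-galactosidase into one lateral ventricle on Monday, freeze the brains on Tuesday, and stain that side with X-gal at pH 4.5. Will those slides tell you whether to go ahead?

Tuesday is the detail that should catch your eye. One day after dosing, you see blue around vessel-like structures and none in hippocampal neurons. At two days, the neurons stain. You could cancel the project over a delivery that worked.

That timetable comes from looking at images, with nothing counted, so check it. Take two or three dosed knockouts on each day, and stain them together with a neuronal marker, alongside wild-type and untreated knockout sections. Unless that pilot says otherwise, base your funding decision on Wednesday's brains, at 48 hours.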